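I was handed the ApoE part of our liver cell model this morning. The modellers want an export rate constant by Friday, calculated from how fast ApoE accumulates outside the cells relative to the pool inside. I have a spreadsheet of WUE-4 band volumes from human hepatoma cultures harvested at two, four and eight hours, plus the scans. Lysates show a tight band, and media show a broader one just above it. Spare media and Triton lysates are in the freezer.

The medium band runs above the lysate band, which makes me suspect that the secreted protein carries more sialic acid. WUE-4 responds weakly to sialylated ApoE, even after SDS-PAGE. My numerator would then be undercounted more than my denominator, making export look too slow however well the line fits. Drawing a wider box around the bands cannot recover antibody that never bound.

So I need the frozen material. I will divide every medium and lysate in two, add neuraminidase to one tube and buffer to its partner, and allow an hour at 37°C before any SDS goes in. Partners will share a gel. I want to see the slow forms collapse, the signal plateau with additional enzyme, and the brighter bands remain in the linear range.

I have no established correction factor to borrow, so digested over mock will tell me each sample's bias. Then I will scale the digested totals to whole cultures and divide the medium slope by the cellular pool, provided that pool is steady. I must label this a net constant, since reuptake and degradation still contribute.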